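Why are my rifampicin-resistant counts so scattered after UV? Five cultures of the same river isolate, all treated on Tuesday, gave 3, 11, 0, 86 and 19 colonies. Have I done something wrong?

Probably not. Mutants that arise early in a culture leave many descendants, so occasional jackpots like your 86 are normal. Still, strong UV induction usually evens out replicates, so your counts may be mostly spontaneous, or come from too few survivors.

Next time, start each culture from a small inoculum, split it into treated and untreated halves, and measure survival. If the halves give similar frequencies and survival is high, increase the dose. If killing is heavy, try lower doses, down to a few J/m², since mutants must survive to be counted. If survival varies widely, irradiate thin, well-mixed suspensions in the same position, lid off.

Allow overnight recovery in the dark, plate enough cells for 30 or more colonies, and divide by each culture's viable count. Report the median of six to ten cultures, keeping the zeros and jackpots.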